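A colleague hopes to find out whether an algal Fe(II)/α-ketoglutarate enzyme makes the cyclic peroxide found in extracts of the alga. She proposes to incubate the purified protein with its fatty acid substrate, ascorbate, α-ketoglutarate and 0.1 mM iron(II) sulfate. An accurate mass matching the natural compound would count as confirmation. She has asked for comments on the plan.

An accurate mass comes from a molecule's formula, so isomers give the same reading. At her iron concentration, NvfI delivers an isomer in place of its natural endoperoxide, perhaps through rearrangement by free Fe(II). Without the supplement, the endoperoxide predominates. Her enzyme is similar enough in function to warrant checking.

She should prepare it without EDTA, start with no added iron, and run her proposed reaction alongside. Both belong on the same LC column as the algal compound. Unless their products coincide, she should drop the supplement and identify what forms without it.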